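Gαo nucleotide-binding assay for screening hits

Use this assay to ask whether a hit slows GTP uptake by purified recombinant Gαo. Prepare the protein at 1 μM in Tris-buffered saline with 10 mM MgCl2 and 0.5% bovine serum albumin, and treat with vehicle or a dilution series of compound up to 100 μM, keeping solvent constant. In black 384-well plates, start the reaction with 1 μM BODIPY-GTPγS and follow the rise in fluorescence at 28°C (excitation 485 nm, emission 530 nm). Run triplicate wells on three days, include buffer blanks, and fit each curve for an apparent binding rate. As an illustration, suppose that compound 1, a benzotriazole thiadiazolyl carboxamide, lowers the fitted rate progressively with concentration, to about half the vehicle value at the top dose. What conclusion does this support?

With 100 μM compound against 1 μM probe, optical interference deserves a thought. However, steady quenching or background fluorescence changes the amplitude or offset of a curve, leaving its rate constant intact provided you fit both freely. This scaffold is also unlikely to absorb much at 485 nm.

Could it obstruct only the labelled nucleotide? Uptake is normally limited by GDP release, which takes a few minutes for Gαo, whereas micromolar nucleotide enters the empty site in roughly seconds. Entry would have to slow by tens of times to halve the rate. Competition from released GDP narrows that margin late in the reaction, but a dye-specific block remains the less likely explanation.

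Your 0.5% albumin is roughly 75 μM and could bind much of the compound, which would understate its potency. It also makes nonspecific inhibition by aggregates less likely.

The result supports compound 1 as a weak, concentration-dependent inhibitor of GTP-analogue uptake by Gαo, halving the apparent rate at a nominal 100 μM. Slower GDP release is a plausible mechanism, but the assay does not establish that, selectivity or a full IC50. Radiolabelled GTPγS binding would be a sensible confirmation as you advance the hit.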